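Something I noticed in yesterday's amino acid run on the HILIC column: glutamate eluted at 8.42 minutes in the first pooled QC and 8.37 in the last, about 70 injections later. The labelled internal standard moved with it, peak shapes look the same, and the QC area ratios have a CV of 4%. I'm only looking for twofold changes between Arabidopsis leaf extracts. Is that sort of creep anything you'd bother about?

No, I wouldn't bother about it. A shift of 0.05 minutes is three seconds, or about 0.6%, which is very good for HILIC over 70 injections. Small changes in the column's water layer, temperature or mobile phase readily produce that much.

The labelled standard moved with glutamate, so it is still correcting for matrix effects, and a 4% QC CV is tiny beside a twofold change. Variation between your plants will almost certainly be larger. Use the data as they are, without drift correction or reruns, and keep the same method for the next batch.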